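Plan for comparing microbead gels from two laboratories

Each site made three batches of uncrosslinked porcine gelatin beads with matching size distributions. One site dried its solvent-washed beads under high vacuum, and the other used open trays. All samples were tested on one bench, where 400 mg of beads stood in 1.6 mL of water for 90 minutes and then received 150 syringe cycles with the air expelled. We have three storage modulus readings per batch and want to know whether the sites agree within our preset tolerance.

The sites can be compared directly. A difference in drying would matter if shearing began as soon as water was added, because beads dried under high vacuum hydrate slowly and therefore gel late. Here every sample stood in water for 90 minutes, beyond the hour used to remove that delay. Drying should have little bearing on these moduli, so no new powder or correction is needed.

1. Confirm from the instrument files that temperature, frequency and strain were the same throughout.
2. Take the logarithm of each modulus and average the readings within each batch. The batch is the independent unit.
3. Plot the batch means by site, and calculate the difference between site means with a Welch 90% confidence interval.
4. Back-transform the estimate and its limits to obtain a stiffness ratio.

We will declare agreement if the entire interval lies within the tolerance. An interval that straddles a limit will be reported as inconclusive, which is quite possible with so few batches. The conclusion will cover gels prepared with this standing period.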